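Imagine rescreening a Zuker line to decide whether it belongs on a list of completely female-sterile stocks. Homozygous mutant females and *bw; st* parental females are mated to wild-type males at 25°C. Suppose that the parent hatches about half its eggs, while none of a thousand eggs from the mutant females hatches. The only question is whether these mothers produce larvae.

Expected larvae equal eggs laid times the hatch probability. A deficit is the difference between two such probabilities, so its size depends on the control. When that size matters, the poorly hatching *bw; st* parent needs a balancer heterozygote control beside it.

Here the question is only whether any larvae appear. At the parent's rate, 1,000 × 0.5 gives about 500, and a better control would only raise that expectation. Zero is unmistakable against either baseline, so staging would not change the answer. Use the parental comparison and list the line as female sterile.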